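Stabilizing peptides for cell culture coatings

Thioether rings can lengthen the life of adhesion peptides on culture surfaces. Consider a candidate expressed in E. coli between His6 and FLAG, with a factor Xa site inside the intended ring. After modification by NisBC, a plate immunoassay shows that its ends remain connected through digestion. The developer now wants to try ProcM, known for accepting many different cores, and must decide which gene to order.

Order a gene with the ProcM leader and with HA replacing FLAG. Changing only the leader assumes that both enzymes accept the same tags, but tags are substrate too. Acidic, densely charged FLAG can leave a working ProcM with no cyclic product, and the more neutral HA can restore it. Measure percent resistance as 100 × digested signal ÷ mock-digested signal, using a culture without enzyme as background. This advice has a slim basis, and no charge limit is known. If FLAG is needed, test both versions together before judging the enzyme or ring.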